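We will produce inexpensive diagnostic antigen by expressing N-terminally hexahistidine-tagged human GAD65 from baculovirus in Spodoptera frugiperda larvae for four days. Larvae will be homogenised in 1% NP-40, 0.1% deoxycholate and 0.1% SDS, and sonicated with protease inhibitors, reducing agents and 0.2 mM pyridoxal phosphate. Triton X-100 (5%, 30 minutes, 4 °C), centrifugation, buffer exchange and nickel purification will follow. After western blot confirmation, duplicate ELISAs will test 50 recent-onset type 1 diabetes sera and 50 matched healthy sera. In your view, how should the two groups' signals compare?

What matters to me is folding, because diabetes autoantibodies mostly recognise conformational epitopes in GAD65's middle and C-terminal domains, and a western blot confirms only identity. Could this preparation lose them? Insect cells fold GAD65 well, it needs no glycosylation, and the N-terminal tag lies away from the main epitopes. NP-40 and Triton are mild detergents suited to this membrane-associated protein. The 0.1% SDS is largely taken up in mixed micelles with excess nonionic detergent and then removed, while cold, reducing agents and pyridoxal phosphate protect the enzyme. Most molecules would have to unfold to erase the group difference, and I think that is unlikely.

I also wonder about presentation in the ELISA. Direct adsorption to plastic can distort GAD65 and reduce sensitivity, and residual larval proteins can add background in both groups. That could narrow the separation, so I would favour a capture or bridging format, but it gives me no reason to reject the antigen.

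I expect the diabetes sera to give clearly higher signals as a group. Roughly 70–80% of recent-onset patients carry GAD65 antibodies, so a good assay should find about 30–40 of the 50 positive, across a wide range of titres, with fewer detected by simple direct coating. Healthy sera should cluster near background, with perhaps zero to two above a stringent cutoff. The remaining patients will overlap the controls, largely because they lack this particular autoantibody.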